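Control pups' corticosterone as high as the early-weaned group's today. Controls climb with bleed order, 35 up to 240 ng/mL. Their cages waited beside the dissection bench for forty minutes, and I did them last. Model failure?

Probably not. This looks like acute stress in the controls. Corticosterone rises within minutes of disturbance, and forty minutes beside the dissection bench could easily produce that climb. Your first control, at 35 ng/mL, is probably closest to baseline. Because group and order are confounded, today's comparison can't tell you whether the model worked, and adjusting for order won't rescue it.

For the next run:

1. Leave cages undisturbed in the housing room, with no cage change for the previous two days, and bring animals to a separate dissection room one at a time.
2. Collect blood within two to three minutes of first touching the cage. Cagemates react too, so take one pup per cage or have a second person help.
3. Alternate groups in randomized blocks, within about two hours early in the light phase.
4. Change gloves and clean the bench between animals, and record cage opening and bleed times.
5. Balance groups across assay plates.

If you loaded today's plate in bleed order, rerun a few early and late samples in shuffled positions to exclude drift. Keep the tissue, since adrenal and thymus weights won't have shifted in forty minutes, though immediate early gene expression will have.

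If properly sampled groups still match, test the response to a standardized stressor, because early weaning can alter reactivity without raising baseline. Check the weaning diet too, since mice on moistened chow may have normal resting levels at P21, while the rise on recovery gel alone may partly reflect undernutrition.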